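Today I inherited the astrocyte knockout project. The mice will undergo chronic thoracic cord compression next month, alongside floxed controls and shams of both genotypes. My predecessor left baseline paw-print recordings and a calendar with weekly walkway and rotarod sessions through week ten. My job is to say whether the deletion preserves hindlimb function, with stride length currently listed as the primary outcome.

What would a short stride actually tell me? It could mean weakness, or it could mean that stepping hurts. Astrocytes influence pain processing, so this deletion might leave mice both stronger and sorer, and I would score protection as damage.

I need sensory data beside the prints. At baseline and fortnightly, every group will get three tail flick trials and, after an hour's settling, ten touches per paw with a 0.4 g von Frey filament.

I am also cancelling the weekly rotarod. It might amount to physiotherapy, although that is unproven. Five days of training at the endpoint, followed by three accelerating trials, will do. I will add a final swim at 25–30°C to see how fast the mice move with their paws unloaded.

Those two results, relative to same-genotype shams, will decide the motor ranking. Gait and pain get separate panels. If the poorer walkers are more sensitive but perform better, I will suspect guarding. Support for that interpretation is still slim, so I would check whether non-sedating analgesia lengthens their strides.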